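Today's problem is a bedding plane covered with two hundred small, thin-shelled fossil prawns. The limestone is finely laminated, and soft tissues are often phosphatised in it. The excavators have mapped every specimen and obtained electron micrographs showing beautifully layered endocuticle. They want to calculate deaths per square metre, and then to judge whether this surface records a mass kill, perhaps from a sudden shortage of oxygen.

A hurried calculation could count as dead a great many prawns that simply shed their shells and swam away. It would assume that layered endocuticle marks a corpse, an idea taken from thick-shelled lobsters. Yet prawn moults can retain even the fine inner laminae. The evidence is too limited to say how often, so you cannot apply a correction factor or retreat to "probably dead".

Build your count on muscle. First establish that comparable prawns in these beds routinely preserve it. If they do not, emptiness tells you nothing, and you have only disarticulation and burial context, with many more fossils left unassigned.

Now examine whole bodies in visible light and under 365 nm ultraviolet, which also picks out almost transparent moults. Remember that cuticle shines as well as muscle. Wherever a body seems empty, measure emission from several patches of about one square millimetre through a 410 nm long-pass filter. Divide each spectrum by its own maximum and compare it with known muscle and cuticle from this deposit. Muscle may add a broad band at 500–700 nm, but check that locally.

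Then consider how the animal came apart. An absent carapace with sternum, limbs and pleon still attached suggests moulting. Decay usually loosens the carapace and then detaches the whole cephalothorax from the pleon. Because an exposed corpse can lose its carapace too, demand evidence of quiet water and prompt covering by sediment or microbial mats.

Count specimens with muscle as carcasses. Count well-exposed bodies verified to lack it as moults, most securely when the carapace alone is missing. Keep the rest indeterminate, record your reasons, and test any proposed cuticle shortcut against these groups before trusting it.

Finally, divide carcasses by mapped area. Repeat with the indeterminate specimens added to obtain an upper bound on preserved carcass density. That range is where your discussion of a mass kill should start.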